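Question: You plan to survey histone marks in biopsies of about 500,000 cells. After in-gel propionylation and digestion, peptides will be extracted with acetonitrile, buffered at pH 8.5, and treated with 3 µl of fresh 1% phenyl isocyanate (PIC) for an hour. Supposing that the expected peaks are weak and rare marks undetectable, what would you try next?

Model answer: What is measured is a reaction product, made under conditions intended for cleaner samples. Wherever impurities limit conversion, plentiful starting material can masquerade as scarce.

Here the in-solution PIC recipe is acting on gel extracts, which it labels only partly, possibly because carryover depletes it. Blaming biopsy size would waste tissue while peptides remained unlabeled.

First search again with N-terminal PIC (+119.0371 Da) as a variable modification, which should reveal unlabeled counterparts. Then, using expendable gel-processed material and a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile per 10 µl of buffered peptides. Incubate for 90 minutes at 37 °C. Extending the time without raising the dose is not an established fix. Confirm that the labeled share increases before using more biopsies.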